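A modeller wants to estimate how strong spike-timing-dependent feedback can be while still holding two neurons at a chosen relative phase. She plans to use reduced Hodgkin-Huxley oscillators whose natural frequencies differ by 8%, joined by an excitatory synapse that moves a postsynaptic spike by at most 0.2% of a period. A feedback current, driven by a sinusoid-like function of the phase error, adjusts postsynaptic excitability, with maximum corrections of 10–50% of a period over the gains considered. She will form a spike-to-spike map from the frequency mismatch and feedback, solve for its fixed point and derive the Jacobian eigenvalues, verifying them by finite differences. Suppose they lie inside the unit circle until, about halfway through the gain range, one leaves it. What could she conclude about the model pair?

A spike-to-spike map updates the phase error once per cycle. At its fixed point, feedback cancels the frequency mismatch, and small disturbances decay if all the Jacobian eigenvalues lie inside the unit circle.

Her map omits the synapse, which would matter if its effect on timing rivalled the terms retained. However, 0.2% of a period is one-fortieth of the mismatch and roughly 150 times smaller than the maximum correction at mid-range. Stability depends on slopes, but with a smooth phase response the synaptic slope is similarly small, so it should shift the critical gain only by something of the order of 1%.

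She can conclude that the pair has a locally stable phase-locked state from the lowest gain considered up to about halfway, corresponding to a maximum correction of roughly 30% of a period if correction scales with gain. Beyond that, feedback overcorrects and small phase errors grow. The crossing is a good estimate of the strongest feedback that holds the model pair at a steady relative phase.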